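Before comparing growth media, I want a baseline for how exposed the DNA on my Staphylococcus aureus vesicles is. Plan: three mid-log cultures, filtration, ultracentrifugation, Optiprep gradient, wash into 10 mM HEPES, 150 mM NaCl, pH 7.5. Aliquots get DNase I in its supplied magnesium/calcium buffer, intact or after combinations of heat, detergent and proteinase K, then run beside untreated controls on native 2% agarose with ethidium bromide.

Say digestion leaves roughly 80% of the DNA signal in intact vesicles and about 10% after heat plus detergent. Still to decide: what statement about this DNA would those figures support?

I'll follow the DNA from the culture onward. Free DNA and loosely attached strands are largely lost in the gradient and wash, so whatever I measure describes purified vesicles, which may carry less exposed DNA than they did in the medium.

At digestion, could something in the preparation disable DNase I and mimic protection? The vesicles are washed into chelator-free buffer, magnesium and calcium are supplied, and 150 mM salt only slows the enzyme. The fall to 10% also shows that the same material can be digested. I would need a potent inhibitor that co-purifies and is itself removed by heat plus detergent, which seems unlikely. A spike of naked DNA in intact vesicles would confirm that.

On the gel, vesicle-bound DNA may stay in the well and stain differently from released DNA, while heating could melt strands or allow thermostable staphylococcal nuclease to act. Those effects could shift the percentages, but are unlikely to create an eightfold contrast by staining alone. I would include the well signal and compare each digest with its identically treated no-DNase lane. Small digestion products run off or barely stain, which is the loss I want to measure.

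So I would state that roughly 80% of the detectable DNA in these purified vesicles is protected from DNase I, about 20% is accessible, and most protection disappears on disruption. That is consistent with DNA mainly enclosed in vesicles, although tight surface complexes could contribute, which the proteinase K arm without detergent will help assess.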